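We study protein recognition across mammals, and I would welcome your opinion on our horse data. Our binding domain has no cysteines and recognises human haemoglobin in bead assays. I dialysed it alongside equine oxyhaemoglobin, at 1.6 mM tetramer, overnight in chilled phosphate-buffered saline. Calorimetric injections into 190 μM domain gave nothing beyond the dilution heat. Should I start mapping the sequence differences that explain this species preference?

Hold off on mapping, because your preparation could mimic species selectivity. Without reductant, overnight dialysis of millimolar oxyhaemoglobin can abolish binding even when chilled, probably by oxidising interface residues. Replace both samples and dialyse at 4 °C with 70 μL of neat β-mercaptoethanol freshly added per litre, giving 1 mM. Titrate again and subtract a full run of haemoglobin into that dialysate. This advice rests on a single receptor system, so process human haemoglobin alongside as a positive control. Pursue a species difference only if the protected horse sample still fails while the human one binds.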